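I could easily have taken good viability to mean that blood cells labelled overnight with a perfluorocarbon imaging emulsion are all accounted for. Yet the measured share of one type, the monocytes, can fall about tenfold. Possibly they stay stuck to the flask, though they may instead hide their identifying marker.

My other reading concerns infected leaves. Pathogen proteins associated with the plant's uptake compartments are recovered mainly from a medium-speed pellet, probably because those compartments are larger than expected. Treat that spin as cleanup and most of the signal goes. In both, the target may lie in what nobody keeps.

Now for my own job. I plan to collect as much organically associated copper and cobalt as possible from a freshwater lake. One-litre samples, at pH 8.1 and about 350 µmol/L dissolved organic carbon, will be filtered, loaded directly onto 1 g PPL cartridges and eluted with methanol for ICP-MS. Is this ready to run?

I too am keeping only part of a sample, and whenever the property that decides what stays also marks the target, the total reads low. My flask wall, or my unwanted pellet, is the effluent. The deciding property is charge: most organic ligands are ionised at pH 8, so I suspect they will pass through with their metals, making the lake seem poor in complexes.

Unlike a pellet, this loss calls for changing the chemistry, and acid also dissociates complexes. No analogy can tell me which effect wins. In fresh river water, retention does: pH 2 captures about four times the carbon, twice the copper and four times the cobalt. Copper's advantage disappears by a salinity of about 17, but my lake is fresh.

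Before starting, I'll extract replicates at natural pH and at a measured pH of 2, using trace-metal-grade HCl. If blank-corrected yields favour acid, as they should, I'll acidify every filtrate and report metal extractable by PPL at pH 2.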